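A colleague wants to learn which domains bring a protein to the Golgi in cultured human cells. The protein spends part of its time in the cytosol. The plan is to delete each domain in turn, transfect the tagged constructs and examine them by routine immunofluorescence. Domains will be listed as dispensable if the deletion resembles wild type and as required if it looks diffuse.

Most people would start with stained coverslips, but neither verdict is safe from those alone. A cycling protein can lose roughly four-fifths of its Golgi share and still look properly localized, even while neighboring mutants look diffuse. This is known for one GBF1 truncation in Triton-permeabilized HeLa cells. Other GBF1 truncations sometimes lose real targeting on fixation. Both are reasons to check this protein.

The essential revision is to measure how much of each construct is at the Golgi while the cells are alive. Use fluorescent fusions at comparable levels close to the endogenous one, and add unfused fluorescent protein to show what overlapping cytosol contributes. Mark the Golgi with BSA-complexed BODIPY TR ceramide at 1 µM for 30 minutes at 37°C, then wash and chase for 30 minutes. Take confocal images at 37°C with the faint cytosol detectable and no saturation in the Golgi.

Build the Golgi mask from the dye image, beginning at its mean plus five standard deviations, and find cell edges using the mean of the protein image. Look over the masks and treat every sample by the same rule. Remove background, divide the summed signal in the Golgi by that in the entire cell, and multiply by 100. Collect 20–30 cells for each construct over separate transfections. Judge against wild type, which may itself reach only around ten percent. A low value leaves room for some binding.

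Whether a deletion still works needs its own experiment, with the endogenous protein inactivated. A crude membrane pellet cannot confirm localization, since poorly targeted mutants sediment too.

Experience with fixation differs from lab to lab. To keep using coverslips, measure wild type, deletions and free tag live, fixed and then permeabilized, with unchanged settings and a marker that survives. Accept them if the shares stay level and the antibody pattern agrees. The review recommends classifying the domains from the live percentages.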